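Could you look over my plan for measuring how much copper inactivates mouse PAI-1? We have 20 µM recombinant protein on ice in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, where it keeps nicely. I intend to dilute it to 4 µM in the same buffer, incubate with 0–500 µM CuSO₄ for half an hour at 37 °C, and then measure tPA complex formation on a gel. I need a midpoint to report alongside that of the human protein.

Keep that buffer for cold storage, but run the incubation at 100 mM ammonium sulfate. The salt that preserves human PAI-1 also suppresses its inactivation by copper. Expect a 30-minute midpoint near 150 µM at 100 mM salt, but above 1000 µM at 250 mM. Your plan could therefore make the mouse protein look resistant.

Immediately before use, bring your stock to 10 µM with storage buffer. Mix 24 µL with 36 µL of 17 mM MOPS containing copper at 1.67 times the final concentration. Adjust these solutions beforehand to give pH 7.4 at 37 °C, because copper acidifies them. Cover zero and 5–1000 µM.

After 30 minutes, add equimolar tPA and run non-reducing SDS-PAGE. Subtract background, divide each complex band by the copper-free band incubated alongside it, and interpolate 0.5 against log copper.

The human figures are rough, and the mouse protein may behave differently, so pilot both species at both salt levels. Compare them at matched salt, and measure half-lives with and without copper, since their baseline stabilities may differ.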